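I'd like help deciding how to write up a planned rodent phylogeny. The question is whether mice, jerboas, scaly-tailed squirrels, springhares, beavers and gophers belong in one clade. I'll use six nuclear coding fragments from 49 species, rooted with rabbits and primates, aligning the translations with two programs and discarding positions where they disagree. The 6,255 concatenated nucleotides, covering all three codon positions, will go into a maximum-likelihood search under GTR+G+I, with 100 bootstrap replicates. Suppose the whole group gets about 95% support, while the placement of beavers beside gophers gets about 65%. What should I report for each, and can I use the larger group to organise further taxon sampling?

Let's picture one nucleotide travelling down these lineages. It records the larger group only if it changes in that group's common ancestor, then survives tens of millions of years without being overwritten. At a first or second codon position, selection often holds it in place. At a third position it changes more freely, especially in fast-evolving mice and gophers, so it may no longer carry the ancestral signal when we read it.

Could overwritten sites, or shared drift in base composition, manufacture the group? They would have to push these lineages together consistently across thousands of positions. Nuclear coding genes usually retain useful signal at this depth, our rate model allows for fast sites, and 49 species help break up long branches. The group also mixes faster and slower lineages, which is not the usual pattern of long-branch attraction. A rerun without third positions is a cheap check, but we have little reason to expect a different clade.

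Our nucleotide also has to survive alignment filtering. Sites are dropped mostly around insertions and deletions, where homology is doubtful. That loses a little information, but is unlikely to favour this particular grouping. If the ancestor of beavers and gophers existed only briefly, few sites changed during its lifetime and different genes may have sorted differently. That could readily leave 65% support for their pairing without weakening the larger group.

We can report mice, jerboas, scaly-tailed squirrels, springhares, beavers and gophers as a well-supported clade in this six-gene analysis, with about 95% bootstrap support. We should describe beavers plus gophers as the best tree's arrangement, weakly supported at about 65% and still unresolved. Yes, we can organise further sampling around the larger group, adding beaver and gopher relatives and more loci, while keeping other rodent lineages in the matrix.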